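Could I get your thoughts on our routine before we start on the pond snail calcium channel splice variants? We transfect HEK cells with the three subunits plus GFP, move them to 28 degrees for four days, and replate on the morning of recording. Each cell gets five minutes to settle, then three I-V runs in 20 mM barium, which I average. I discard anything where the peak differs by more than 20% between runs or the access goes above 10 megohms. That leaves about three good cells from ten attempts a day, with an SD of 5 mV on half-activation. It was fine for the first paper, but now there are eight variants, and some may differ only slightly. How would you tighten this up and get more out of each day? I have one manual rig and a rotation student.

Your routine is sound, but with a 5 mV SD, detecting 5 mV takes about 17 cells per variant, and 3 mV about 45, before multiple comparisons. I'd screen eight cells each, then confirm the interesting pairs in fresh transfections.

To reduce scatter, compensate series resistance by 70 to 80%, keep residual error below 3 mV, and use an agar bridge. Replace the three runs with one at a fixed time after break-in, bracketed by test pulses. Check first in your old data whether run one matches the average, and whether cells rejected for amplitude drift had usable midpoints. Rarely, barium currents shrink with each pulse despite long rests, skewing even one I-V, while calcium currents hold steady. If yours do, try 50 ms at -200 mV immediately before every step, for all variants if it helps.

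Have the student handle staggered transfections, blinding and pipettes so you can keep patching. Try replating the evening before if seals limit yield, and interleave a reference variant in every batch.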